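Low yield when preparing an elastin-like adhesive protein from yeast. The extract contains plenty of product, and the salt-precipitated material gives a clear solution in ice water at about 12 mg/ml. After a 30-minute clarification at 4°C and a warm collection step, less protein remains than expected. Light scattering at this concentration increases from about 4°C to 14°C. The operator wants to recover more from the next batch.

The likely cause is that early aggregates are sedimenting with the contaminants. A clear appearance does not exclude them. Most of the protein is still recoverable because its transition has barely begun.

Reduce the clarification time first. As a rough guide, half an hour can cost a third of the product, whereas a couple of minutes costs nearer a fifth. Evidence for those amounts is limited to one construct, so measure your own losses.

Spin matching aliquots at 4°C and 17,000 g for 2, 5, 10, 20 and 30 minutes, and check each sample's temperature afterward. Quantify the product band in each pellet and supernatant, adjusting for dilution and volume. Calculate loss = pellet / (pellet + supernatant). Select the earliest time that gives adequate contaminant removal. Leave that supernatant at room temperature for 30 minutes and collect for 20 minutes at 25°C.

Avoid reaching first for urea. At 4 M it can keep the protein dissolved through the warm step too. If a sample is already fully aggregated in the cold, a shorter spin is unlikely to rescue it.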